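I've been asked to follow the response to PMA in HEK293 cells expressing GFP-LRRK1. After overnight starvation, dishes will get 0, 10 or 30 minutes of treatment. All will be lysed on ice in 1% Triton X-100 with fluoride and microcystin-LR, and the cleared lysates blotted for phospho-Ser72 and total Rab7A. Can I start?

Dephosphorylation after lysis would be anyone's first concern, but the inhibitors and the cold cover it. What makes me pause is judging an enzyme from a detergent extract, since extraction can leave a protein present but barely working. That happens to LRRK1: pulled down from Triton, it gives normal yield and low activity, which is why bead assays call for 0.3% CHAPS or 1% digitonin.

For that to mislead me, though, the kinase would have to do its work after lysis. Mine does it in living cells, and I only blot the product. Weakening LRRK1 afterwards can't remove phosphate that is already on Rab7A.

Triton suits this readout, and the milder detergents would give me only about half as much Rab7A to detect. I'll run the plan unchanged, with the same Triton buffer for every dish, and plot phospho-Rab7A over total Rab7A.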